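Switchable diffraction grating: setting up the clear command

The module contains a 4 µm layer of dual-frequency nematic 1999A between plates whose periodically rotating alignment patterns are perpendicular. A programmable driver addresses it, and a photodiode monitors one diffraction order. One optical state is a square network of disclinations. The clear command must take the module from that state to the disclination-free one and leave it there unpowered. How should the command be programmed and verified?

The unpowered signal comes from whatever texture forms after relaxation, and a fixed low-frequency pulse can leave the network partly restored. Program a constant-amplitude sweep from above the crossover to below it, then a hold, then switch-off, allowing tens of seconds for switching. Choose the endpoints for the actual operating temperature, since 1999A heats considerably under drive. The complete sequence leaves fewer defects, though not always none. Examine the relaxed cell under a microscope at zero field, with and without polarizers, and use a verified clear state to set the photodiode's pass level.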